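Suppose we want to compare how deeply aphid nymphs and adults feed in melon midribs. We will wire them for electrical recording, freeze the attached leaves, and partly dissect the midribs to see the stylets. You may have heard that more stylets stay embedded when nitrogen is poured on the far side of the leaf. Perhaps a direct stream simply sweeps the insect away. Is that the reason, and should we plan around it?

Plan around it, yes, but the reason isn't settled. Better retention is what has been reported, and a direct stream is said to knock aphids off, stylets included. Yet pouring on the far side might instead grip the stylets by freezing the leaf first. Your hands do the same thing in either case, and the procedure does give usable partly dissected midribs. Going by the reported yield, expect stylets in only every second or third attempt. So we'll schedule three freezes per sample, plus dissection spares, turn each leaf so the aphid hangs below, and pour on top.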